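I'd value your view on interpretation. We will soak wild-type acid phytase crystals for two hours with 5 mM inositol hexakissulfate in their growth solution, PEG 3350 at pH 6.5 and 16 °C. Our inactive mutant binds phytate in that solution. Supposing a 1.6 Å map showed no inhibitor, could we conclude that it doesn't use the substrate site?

You would be judging one candidate on another's home ground, where failure may reflect only unsuitable conditions. Fructose bisphosphate looks an inferior fuel for protein synthesis in desalted yeast extract, probably for want of small helper molecules, yet can beat creatine phosphate in crude extract.

For your inhibitor the handicap is pH, so an empty map could make you dismiss a true active-site ligand. Its potency falls around a hundredfold from pH 3.0 to 5.5, and it can be invisible where phytate binds.

Measure IC50 against pH first, and soak where it is lowest, crystals permitting. Try 9 mM inhibitor in 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol for 10–25 minutes. Cryoprotect without changing buffer or inhibitor, then look for the whole ligand in an omit map.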